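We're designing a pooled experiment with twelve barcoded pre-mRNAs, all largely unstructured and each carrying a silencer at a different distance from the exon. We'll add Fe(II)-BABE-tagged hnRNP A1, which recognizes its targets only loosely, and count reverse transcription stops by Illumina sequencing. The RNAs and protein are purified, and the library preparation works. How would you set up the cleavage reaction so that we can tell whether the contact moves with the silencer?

Assemble the pool in 9% nuclear extract supplemented with 1 mM ATP and 20 mM creatine phosphate, using about 1 µM conjugate for 0.1 µM total RNA. With purified ingredients alone, A1 can cleave at many incidental sites, and deeper sequencing won't remove those cuts. Proteins from the extract probably cover such sites, a benefit that can exceed the cost of quenched radicals. Evidence is limited and qualitative, so pilot several doses with and without extract. Scale up whichever reproducibly maximizes normalized stop counts relative to matching mock-conjugated cysteine-free libraries.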